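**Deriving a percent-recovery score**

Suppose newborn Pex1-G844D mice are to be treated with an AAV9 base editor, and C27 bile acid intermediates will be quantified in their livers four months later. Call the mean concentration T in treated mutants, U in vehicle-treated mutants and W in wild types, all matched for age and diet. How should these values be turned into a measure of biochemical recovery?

The defect creates an excess of U − W, and treatment removes U − T. Their ratio measures recovery provided that the analyte responds to correction.

That condition fails for C26:0-LPC, which stays high for months in recovering livers. Here, however, the analytes are C27 bile acid intermediates. Corrected hepatocytes both make and process them, so their liver levels normalize.

The ordinary calculation therefore applies:

Recovery (%) = 100 × (U − T) / (U − W).

Calculate it for each intermediate and report it as recovery of liver bile acid processing.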